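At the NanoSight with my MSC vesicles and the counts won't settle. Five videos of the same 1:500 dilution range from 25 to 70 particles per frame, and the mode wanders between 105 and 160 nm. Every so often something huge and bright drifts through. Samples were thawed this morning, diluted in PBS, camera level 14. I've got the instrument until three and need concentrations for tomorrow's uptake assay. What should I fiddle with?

Start with the sample, because those bright objects are probably aggregates that skew detection.

1. Run your PBS alone. Above a few particles per frame, switch to fresh 0.1 µm filtered PBS and flush.
2. Check for bubbles and reload slowly at room temperature.
3. Gently mix the stock, spin at 2,000 g for 10 minutes, and dilute the supernatant 1:500 just before loading. If giants persist, try 10,000 g, accepting some loss.
4. Refocus, keep level 14 unless particles saturate, and fix the detection threshold around 5. Record five 60-second videos, with the syringe pump if available.

Aim for counts within about 15%. If time runs short, save the videos, exclude those with obvious flare, and treat concentrations as approximate. Dose tomorrow from the same cleared stock, kept at 4 °C.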